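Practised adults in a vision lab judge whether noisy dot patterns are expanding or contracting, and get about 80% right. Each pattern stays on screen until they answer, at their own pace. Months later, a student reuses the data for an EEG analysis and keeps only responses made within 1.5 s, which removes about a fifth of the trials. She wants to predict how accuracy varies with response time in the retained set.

**1. What must she establish before choosing a model?**

She must establish whether participants ever experienced the time limit. They answered at their own pace, and the 1.5 s cutoff was applied months later. It cannot have influenced their decisions, so ordinary truncation is correct.

**2. When would truncation be misleading?**

It can mislead when people have learned that trials end at a set time. Even with no penalty, they may accept progressively weaker evidence, rarely miss a trial, and approach chance at the deadline for easy and hard stimuli alike. Reports of this vary across labs, so in such a task she would check omissions and fitted deadline accuracy. These participants had no deadline to learn.

**3. How should she make her prediction?**

She should fit the usual fixed-bound diffusion model with drift variability to the full data, simulate trials, and drop those beyond 1.5 s. Accuracy may decline modestly, but nothing should drive it to 50% at her cutoff. She can confirm the fit by comparing predicted and observed accuracy curves and the fraction excluded.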